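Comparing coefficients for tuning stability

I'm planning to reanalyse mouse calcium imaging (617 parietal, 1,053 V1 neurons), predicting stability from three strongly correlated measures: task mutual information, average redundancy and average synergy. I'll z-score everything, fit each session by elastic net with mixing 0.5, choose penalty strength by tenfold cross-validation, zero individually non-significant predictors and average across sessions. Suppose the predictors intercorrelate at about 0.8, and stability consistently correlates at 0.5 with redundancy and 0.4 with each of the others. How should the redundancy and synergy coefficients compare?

Each coefficient reflects what a predictor adds beyond the others. Redundancy alone would give synergy a correlation with stability of 0.8 × 0.5 = 0.4, exactly what you observe, and the same holds for information. The unpenalised coefficients are therefore 0.5 for redundancy and zero for both others.

Elastic net tends to share weight among correlated predictors, but here its lasso component cancels nearly all of that sharing. Collinearity will make individual sessions noisy, while thresholding and averaging should preserve the ordering.

Expect a clearly positive redundancy coefficient, somewhat below 0.5 after shrinkage and thresholding, and a synergy coefficient near zero, despite their similar raw correlations.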